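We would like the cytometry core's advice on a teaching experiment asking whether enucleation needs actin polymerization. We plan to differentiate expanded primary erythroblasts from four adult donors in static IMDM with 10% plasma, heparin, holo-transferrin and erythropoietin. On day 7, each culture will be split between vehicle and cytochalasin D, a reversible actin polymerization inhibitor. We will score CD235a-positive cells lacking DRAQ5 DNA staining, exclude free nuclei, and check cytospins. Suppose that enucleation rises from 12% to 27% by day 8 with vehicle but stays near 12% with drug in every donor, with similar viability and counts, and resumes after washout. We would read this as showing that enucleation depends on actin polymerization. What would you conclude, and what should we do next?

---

The proposed reading rests on a block seen in all four donors, with paired vehicle cultures and recovery after washout. The question is whether the drug, medium or scoring could produce that pattern without enucleation needing actin polymerization.

Cytochalasin D also blocks cytokinesis, so it could alter the denominator by changing cell numbers or making binucleate cells. However, day 7 cultures that are already enucleating are near their final divisions, and counts are similar between arms. Continued division of nucleated cells in vehicle would, if anything, dilute the enucleated fraction there. Selective loss of new reticulocytes is also a poor fit to similar counts and viability.

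General poisoning is unlikely because the cells resume enucleation after washout. Inhibition of glucose transport would matter in erythroid cells, but as a matter of known pharmacology that is chiefly a property of cytochalasin B, not D. Interference with transferrin uptake could conceivably slow maturation, although a complete halt within a day, in cultures already enucleating and well supplied with iron, is much more readily explained by a failure of extrusion. Plasma binding could weaken the drug, but would not create a block, and heparin and solvent are shared between arms.

The measurement could mislead if extruded nuclei, which retain a CD235a-positive membrane, were counted as nucleated cells. They are excluded. DRAQ5 enters intact cells, so negative staining does not simply reflect an intact membrane, and cytospins provide an independent check that the negative events are reticulocytes. Pipetting might detach some nearly extruded nuclei, but both arms receive that handling, and static culture avoids sustained shear.

None of these alternatives explains the results well. It can be concluded with good confidence that enucleation of these cultured adult erythroblasts depends on actin polymerization. The result does not specify whether actin acts in nuclear positioning, extrusion or final separation, and the teaching question does not require that distinction. The experiment should go ahead as designed, with the paired donor values, washout recovery and representative cytospins reported together.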